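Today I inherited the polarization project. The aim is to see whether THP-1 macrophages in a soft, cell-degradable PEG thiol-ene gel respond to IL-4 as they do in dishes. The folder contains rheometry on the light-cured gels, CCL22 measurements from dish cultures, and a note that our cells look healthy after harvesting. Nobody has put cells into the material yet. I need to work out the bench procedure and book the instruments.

How well THP-1 cells survive encapsulation depends on their state when the gel forms. Monocytes can come through a radical cure that leaves many ready-made macrophages dead. That means the note about healthy harvests doesn't settle anything for me. Whether the damage comes from radicals, detachment, or the wrong adhesion cues, I could end up blaming weak CCL22 secretion on the matrix when I simply have few living cells.

My main decision, then, is to cast monocytes and add PMA afterward.

On day 0, I'll take cells straight from suspension and bring them to 5 million/mL in PBS-based precursor. That contains eight-arm PEG at 7 mM norbornene, crosslinker at 5 mM thiol, and 2 mM each of LAP and laminin-derived peptide. Thin 25 µL gels get two minutes of 365 nm light at 10 mW/cm². Each then goes into 500 µL of RPMI with 10% serum and 200 nM PMA, except for my monocyte controls, which get no PMA.

After 72 hours, I'll rinse at least twice, move to PMA-free medium, and start IL-4. High secretion in unstimulated wells would prompt me to test longer rinses or a rest.

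I need the confocal on days 1, 3, and 7 for live/dead counts, and I'll normalize CCL22 to viable cells.

I also need the cytometer on day 3. I'll pool four gels in 1 mL of 300 U/mL collagenase at 37°C, pipetting every ten minutes for no more than thirty. After five minutes at 150 × g, I'll label surface CD11b, fix, permeabilize, and label CD68. I'm looking for a profile closer to dish macrophages than to my untreated gels.

I shouldn't assume success. This order is supported in just one soft formulation, and not every lab sees the same thing. My first casting will include a few gels of dish-differentiated cells so I can compare survival myself.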